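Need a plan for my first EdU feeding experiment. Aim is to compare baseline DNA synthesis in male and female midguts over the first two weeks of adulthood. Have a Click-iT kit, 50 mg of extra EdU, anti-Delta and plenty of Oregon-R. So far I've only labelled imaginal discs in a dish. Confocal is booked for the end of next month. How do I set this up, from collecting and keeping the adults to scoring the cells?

I'd feed 24-hour EdU pulses ending on days 2, 7 and 14, which compares ages more cleanly than continuous labelling. Pilot it on spare adults this week while your bottles develop.

1. Rear uncrowded bottles at 25°C and collect adults within eight hours of eclosion. Mating increases female proliferation, so keep both sexes virgin, 15 per vial, flipping every two days. Check for microbial slime at each flip, since virgin vials can develop it and it raises gut renewal. If it appears, exclude those vials and flip daily or try about 3 g/L Nipagin for both sexes. Aim for three independent cohorts, each giving six to eight guts per sex and age.
2. Make 10 mM EdU in water (about 2.5 mg/ml) and freeze aliquots. Mix it into cooled food at 0.2 mM. Your 50 mg makes nearly a litre, and each vial needs only 2 ml.
3. In the pilot, compare 0.1, 0.2 and 0.5 mM, with a no-EdU negative and a bleomycin-fed positive (25 µg/ml). Add blue food dye to check feeding. Males eat less, so choose a dose at which their labelled fraction has levelled off.
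4. Dissect in PBS, fix in 4% formaldehyde for 45 minutes, and permeabilise in 0.5% Triton for 20 minutes.
5. Block, incubate with anti-Delta overnight at 4°C, and add the secondary. Postfix briefly, click for 30 minutes with freshly diluted buffer additive, then wash and add DAPI. Delta can be temperamental, so also test it without the click reaction and with 0.1% Triton.
6. Mount with spacers and store dark at 4°C, ideally finishing within two weeks of imaging. Check the pilot on any fluorescence microscope.
7. Take two or three 40x stacks per gut in the same region, such as posterior R4. Score blind, pooling fields within each gut and treating cohort as a block.

Unlike in discs, much of the signal will be endoreplication, especially in newly eclosed flies. Report the labelled fraction of small Delta-positive cells separately from that of large polyploid nuclei. If Delta fails, score by nuclear size and add pH3 for division, since small nuclei also include enteroblasts and enteroendocrine cells.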